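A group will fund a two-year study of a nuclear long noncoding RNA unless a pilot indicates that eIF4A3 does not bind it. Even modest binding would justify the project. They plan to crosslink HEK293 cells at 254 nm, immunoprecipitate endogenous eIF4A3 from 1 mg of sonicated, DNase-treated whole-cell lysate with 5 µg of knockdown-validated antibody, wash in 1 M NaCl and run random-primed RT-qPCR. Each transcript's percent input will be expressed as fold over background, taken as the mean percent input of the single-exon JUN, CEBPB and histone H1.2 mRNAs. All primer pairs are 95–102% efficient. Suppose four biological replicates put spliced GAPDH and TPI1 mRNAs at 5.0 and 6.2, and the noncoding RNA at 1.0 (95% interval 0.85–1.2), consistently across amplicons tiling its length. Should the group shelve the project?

The pilot has clearly recovered eIF4A3, since both spliced mRNAs are enriched with a validated antibody. Primer differences largely cancel in percent input, tiling makes a missed local site unlikely, and sonicated whole-cell lysate should include nuclear RNA. Ultraviolet crosslinking is inefficient and varies among sites, but the positives show that ordinary eIF4A3 contacts are detectable. Precision also looks sufficient: the upper limit is 0.2 above baseline, against 4.0 and 5.2 for the positives, or only 4 to 5% of their excess.

That calculation, however, treats the baseline as zero binding. The denominator consists of three cellular mRNAs recovered in the same immunoprecipitation. Lacking introns, they should lack splicing-deposited exon junction complexes, but eIF4A3 is an abundant helicase that contacts the RNA backbone with little sequence preference, and it could bind them independently of splicing. Washing in 1 M NaCl would not remove such contacts once crosslinked. A value of 1.0 therefore shows only that the noncoding RNA is recovered as well as these mRNAs are.

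The decision turns on how much of that recovery is real binding. If nearly all of it is bead carryover, the negative is persuasive. If half is eIF4A3 dependent, and carryover is similar among transcripts, the noncoding RNA has 0.5 units of specific signal against 4.5 for GAPDH, or about 11%. If nearly all is specific, the figure approaches 20%. Either could count as modest binding, and all three cases give exactly the reported numbers. More replicates would not separate them, because nothing in the design measures recovery without eIF4A3.

The group should not shelve the project on this result. It confidently excludes enrichment like that of the spliced controls, but leaves modest binding unresolved. They should repeat the pulldown alongside eIF4A3-depleted cells, comparing percent input directly without dividing by the single-exon mRNAs, and shelve the project if the noncoding RNA's recovery is unchanged while that of the spliced controls collapses.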